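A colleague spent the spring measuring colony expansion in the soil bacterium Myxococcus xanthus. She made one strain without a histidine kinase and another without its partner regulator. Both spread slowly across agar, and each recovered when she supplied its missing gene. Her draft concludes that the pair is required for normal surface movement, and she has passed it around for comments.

Review: So far, the data show only that losing either gene slows spreading. The protein left behind could be responsible in each strain, for instance through stray phosphorylation, and cells lacking both might move normally. Rescue leaves this open because it also gives that protein its partner back.

She should construct the double deletion and measure it alongside both singles and the parent. If it spreads slowly and recovers with both genes, her conclusion stands. If its confidence interval rules out meaningful slowing, the pair is unnecessary on this agar.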